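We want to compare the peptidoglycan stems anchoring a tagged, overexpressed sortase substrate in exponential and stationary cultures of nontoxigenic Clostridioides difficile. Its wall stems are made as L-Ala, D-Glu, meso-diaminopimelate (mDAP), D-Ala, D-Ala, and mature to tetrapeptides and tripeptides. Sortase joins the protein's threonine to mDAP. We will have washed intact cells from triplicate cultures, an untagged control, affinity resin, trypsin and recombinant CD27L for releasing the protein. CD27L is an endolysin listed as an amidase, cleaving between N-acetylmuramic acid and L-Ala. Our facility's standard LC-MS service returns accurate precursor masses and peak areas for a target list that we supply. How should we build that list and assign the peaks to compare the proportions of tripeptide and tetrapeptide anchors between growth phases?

The natural list contains the protein's C-terminal tryptic peptide, ending at the sorting threonine, joined to either Ala-Glu-mDAP or Ala-Glu-mDAP-Ala. These differ by 71.037 Da, so assignment looks easy. Yet precursor mass counts alanines without locating them, and the assignment holds only if every stem keeps its L-Ala.

A tetrapeptide cut between L-Ala and D-Glu leaves Glu-mDAP-Ala, which has exactly the formula of the expected tripeptide. CD27L is only listed as an amidase, and even if that is correct, washed intact cells bring their own wall hydrolases into the digestion. Those activities can vary with growth phase. Such cleavage is a risk rather than an established event here, but it could turn unchanged tetrapeptide anchors into an apparent rise in tripeptides. Triplicates would reproduce the error, and the untagged control would not reveal it.

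Other differences are less threatening. Expression and overall recovery largely cancel in proportions calculated within each sample. Unequal ionisation biases absolute proportions but should preserve the direction of a change. Cross-linking may vary, but produces heavier species that cannot be mistaken for these targets, so the result simply describes uncross-linked anchors.

The isomer problem survives, and better mass accuracy cannot solve it. Separate retention times would not establish which peak is which. Finding an alanine-free Glu-mDAP anchor would suggest the extra cleavage, but its absence would not exclude it. Fragmentation can show whether alanine is attached to glutamate or to mDAP.

The list should therefore contain the tryptic peptide joined to Glu-mDAP with zero, one and two alanines, at plausible charge states. Before quantifying, request targeted MS/MS of every one-alanine peak from both phases, using Ala-Glu versus mDAP-Ala fragments to assign them, and quantify by those fragments if the isomers coelute. Count Ala-Glu-mDAP and Glu-mDAP as tripeptide-derived, and Ala-Glu-mDAP-Ala and Glu-mDAP-Ala as tetrapeptide-derived. The mass ambiguity is certain, so the standard service alone cannot securely support this comparison.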